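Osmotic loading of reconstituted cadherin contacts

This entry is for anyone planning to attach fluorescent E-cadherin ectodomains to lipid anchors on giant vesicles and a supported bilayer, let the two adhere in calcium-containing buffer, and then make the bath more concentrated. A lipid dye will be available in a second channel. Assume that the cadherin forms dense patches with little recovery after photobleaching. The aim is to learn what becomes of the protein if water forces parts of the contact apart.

Poor recovery is not enough to conclude that cadherin will stay where it is. In vesicles joined by biotin-neutravidin, linkers that seem just as static are pushed out of opening blisters and collect in the surviving contact. Whether weak cadherin bonds behave that way is unknown, so measure it as follows.

1. Set up a test chamber and a twin that will receive no shock. Imaging both on the same schedule tells you how much signal the light alone removes.

2. Capture several baseline frames of lipid and cadherin, well below detector saturation. If protein gathers in a smaller area, clipped pixels would hide the gain and mimic loss.

3. Raise the bath glucose by 100 mM while filming. For 400 μl containing 300 mM glucose, exchange 200 μl for 500 mM glucose. Keep calcium and other buffer components equal in both solutions, because cadherin binding depends on calcium.

4. Find blisters in the lipid images first. A blister that retained its cadherin could be invisible in the protein channel. If there are none, first try a 150 mM step or a lower cadherin density.

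5. Inspect the same positions in the cadherin images, and note whether they turn dark as they open. This shows whether protein has left those sites.

6. Subtract background and integrate cadherin intensity over the whole adhered area at each early time point. This is the deciding measurement, because protein that has shifted and protein that has gone both leave dark spots.

7. Divide by the twin's fractional remaining brightness, then compare with baseline. This keeps bleaching out of the balance.

8. Read the images and the total together. Where blisters hold on to cadherin or the total declines, follow up on bond breakage or anchor pull-out. Where blisters are empty and the total is maintained, report that cadherin was displaced within the contact.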